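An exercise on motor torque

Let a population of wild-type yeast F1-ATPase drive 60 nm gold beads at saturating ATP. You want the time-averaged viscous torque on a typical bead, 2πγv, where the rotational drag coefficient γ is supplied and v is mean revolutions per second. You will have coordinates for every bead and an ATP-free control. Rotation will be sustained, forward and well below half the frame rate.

**1. What happens if v comes from timing the angles of hand-picked circles?**

For this enzyme and probe, v is about 20% lower than with selection and measurement by power spectrum. The calculated torque falls by the same fraction.

**2. Why not time every bead's angle?**

Many rotors have blob-like tracks. Noise takes them through the orbit's center, so revolutions go uncounted.

**3. How should you obtain v?**

Reject pairs and bead-hopping tracks, then compute two-sided spectra of x + iy for everything else. With forward power F and reverse power R, evaluate sum(F − R)/sum(F + R) from min(10 Hz, 5% of typical speed) to half the frame rate. Restrict pausing beads to their longest run above one-third of maximum speed, and fit a Gaussian to F − R. As starting limits, require scores of at least 0.15 overall and 0.2 while spinning, plus a Gaussian holding at least 80% of the area. Refine the score limits using ATP-free and reverse detections. Average the accepted Gaussian centers and insert that value into 2πγv.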